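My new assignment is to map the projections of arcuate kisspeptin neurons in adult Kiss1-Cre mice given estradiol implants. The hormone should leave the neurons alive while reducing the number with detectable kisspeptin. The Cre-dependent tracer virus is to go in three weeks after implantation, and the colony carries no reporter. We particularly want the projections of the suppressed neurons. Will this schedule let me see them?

A kisspeptin count cannot answer that. In mouse pups exposed prenatally to valproate, prefrontal neurons can lack parvalbumin or cholecystokinin and still contain the Cre that a virus needs. Extending that to an adult hypothalamus shutting down an established gene would be a guess, but so would writing off the schedule.

I will take about three estradiol and three blank-implant mice at week three. I need Cre protein stained with kisspeptin in one set of sections and with Kiss1 transcript in another. The encouraging pattern would be equal Cre totals, with more of those cells lacking the marker under estradiol. Whether such Cre were old protein or the product of faint ongoing expression, it would serve the tracer equally well.

If Cre disappears with kisspeptin, I will inject before implantation. If it stays, I will run a pilot, including Cre-negative mice for leak, and keep the schedule. I will then count every labeled neuron and map the kisspeptin-negative ones too, ascribing only their surplus over controls to estradiol.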